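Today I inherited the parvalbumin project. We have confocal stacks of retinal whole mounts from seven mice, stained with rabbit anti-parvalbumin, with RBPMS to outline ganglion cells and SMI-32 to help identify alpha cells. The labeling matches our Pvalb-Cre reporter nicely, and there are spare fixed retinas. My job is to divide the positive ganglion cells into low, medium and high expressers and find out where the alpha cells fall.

Cutting the intensities into thirds would take an afternoon, but it assumes that this antibody ranks different cell types correctly. The reporter match only tells me that the right cells are positive. Two antibodies can both pass that test while one stains large cells faintly and the other stains them strongly, perhaps because an epitope is masked in those cells. All seven mice would share that bias, and percentiles would preserve it. Reporter brightness is no help, since a separate promoter drives it after recombination.

So what I need most is a second antibody on the same cells. The evidence for this problem is thin and mostly qualitative, and only our tissue can tell me its size here.

1. I'll co-stain spare retinas from several mice with our rabbit antibody and a chicken one, ideally against another epitope. I'll titrate both, include single-antibody controls for competition, and swap fluorophores to rule out channel effects.

2. I'll draw masks on RBPMS and record each cell's background-subtracted means, A and B.

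3. For cells clearly above background, I'll compute d = log2(A/median A) − log2(B/median B), using each field's medians. I'll plot d against soma size and type, with confidence intervals across mice. If alpha cells sit one unit from the rest, the antibodies disagree twofold about them. They are rare enough to hide inside an excellent overall correlation.

4. I'll assign thirds with each antibody, cross-tabulate them and locate the alpha cells twice. I'll accept a shift if its direction matches and the disagreement is small by comparison. That still won't establish linearity.

5. If the answers conflict, I won't average them or choose the stronger stain. I'll look for an endogenous tag or mass spectrometry of sorted cells, treating transcript counts as indirect support.

Until then, my summary will give the catalog number, describe cells as more or less intensely labeled with this antibody, and say that detection could explain the difference. Positive counts can go ahead, provided that dim cells remain detectable.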